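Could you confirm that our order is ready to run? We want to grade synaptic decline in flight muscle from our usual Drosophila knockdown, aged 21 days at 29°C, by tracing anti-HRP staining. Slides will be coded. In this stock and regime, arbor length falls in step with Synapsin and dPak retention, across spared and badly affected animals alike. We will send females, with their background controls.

Scorer bias is the usual concern, but your coded slides deal with that.

What made us pause is that you infer a structure's condition from its outline. That flatters a sample whenever the outline can survive the loss of something more demanding, much as a drugged liver fluke's stillness flatters the drug when the parasite is only paralysed. HRP labels neuronal membrane, and in aging mutants that fly poorly, arbors often hold their length or grow while their boutons lose synaptic proteins.

For that to mislead you, length and synaptic condition would have to part company. You have established that they move together in this stock, under this regime, in good and bad cases. Length is therefore a sound readout here. We will image the same fiber region to a fixed depth, trace the HRP channel, and compare with your controls as ordered.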